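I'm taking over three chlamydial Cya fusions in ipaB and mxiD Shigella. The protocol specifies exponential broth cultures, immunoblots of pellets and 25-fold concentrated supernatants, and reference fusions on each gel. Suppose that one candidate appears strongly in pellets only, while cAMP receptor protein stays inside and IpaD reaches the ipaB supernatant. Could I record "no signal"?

I'd be turning a failure to see something into a negative call, which is risky with any test prone to overlooking positives. Colony blots are like that: secreted fusions can lack halos. The reason is unknown, but to make that mistake I'd have to be scoring colonies.

There is no colony readout here. I'd already have the liquid result that a missing halo calls for. The fusion would be expressed, IpaD would show secretion working in that very transformant, and there would be no faint band to weigh against abundance.

So yes, I'll record "no signal" for this fused segment, and note liquid culture as the supporting assay.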